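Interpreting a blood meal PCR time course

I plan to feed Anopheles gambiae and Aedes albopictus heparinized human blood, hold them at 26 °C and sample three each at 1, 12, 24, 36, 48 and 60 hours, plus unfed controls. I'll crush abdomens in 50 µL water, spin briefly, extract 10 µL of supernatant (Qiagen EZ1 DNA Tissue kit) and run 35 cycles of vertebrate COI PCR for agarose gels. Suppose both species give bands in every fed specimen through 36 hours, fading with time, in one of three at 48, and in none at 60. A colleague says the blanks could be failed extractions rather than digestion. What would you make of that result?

A band here means that enough intact vertebrate COI template reached the tube to amplify in 35 cycles. With human blood, that is mitochondrial DNA mostly from white cells and platelets, since mature red cells have none. A blank could mean the template was digested, lost in preparation or inhibited, so your colleague's alternative is possible for any single tube.

But consider what you would see if digestion were not removing the DNA. Extraction failures should be scattered across the time points, with strong bands in the surviving late samples. You would instead have 24 positives out of 24 through 36 hours, progressive fading, and then ten blanks among the last twelve, in the same order in both species. Extraction would have to go from never failing to nearly always failing just as the meals aged. That is implausible for an automated method unless the late samples shared a bad run, which mixing time points across runs prevents.

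Could something else hide the signal? Heparin and haem inhibit PCR, but both are already present in the early meals, which amplify best. The brief spin may discard some template with the debris, and you extract only a fifth of the homogenate, but these mainly set your sensitivity. As for false signal, mosquito DNA or human contamination should also show in the unfed controls, and would not fade with meal age.

I would read this as digestion of host DNA, provided the unfed controls are blank. Under your conditions, detection is dependable through about 36 hours, marginal at 48 and lost by 60, which fits blood meal digestion at 26 °C. That is the window for this assay, and does not mean every fragment is gone or that the species digest at identical rates. A mosquito-gene PCR on the blank extracts would answer your colleague directly, but the interpretation does not hinge on it.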